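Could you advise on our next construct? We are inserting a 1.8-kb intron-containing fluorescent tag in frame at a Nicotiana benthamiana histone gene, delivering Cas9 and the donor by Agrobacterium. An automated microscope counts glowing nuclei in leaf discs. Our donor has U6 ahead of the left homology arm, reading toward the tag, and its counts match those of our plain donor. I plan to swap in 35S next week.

Move U6 before replacing it. A promoter that does nothing at one end can raise knock-in severalfold from the other, even with an insert this long.

Build a donor with U6 outside the right arm, reading backward, inside the guide sites that release the module. Infiltrate all three donors with identical nuclease and guides. After two days, divide each count per area by the plain donor's, using at least three independent experiments, and advance the best. Evidence on which end wins is thin, so let your own counts decide.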